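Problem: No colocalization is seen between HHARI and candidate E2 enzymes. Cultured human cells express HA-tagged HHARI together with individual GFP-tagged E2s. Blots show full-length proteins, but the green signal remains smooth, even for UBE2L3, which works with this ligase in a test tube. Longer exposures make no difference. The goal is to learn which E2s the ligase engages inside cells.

Contacts between an E2 and its ligase are usually too brief to concentrate fluorescence, so a diffuse signal does not exclude binding. Self-associating tags let many weak contacts hold together. The same principle lets inactive Parkin accumulate on depolarized mitochondria when fused to GST or Ash.

To fix the problem, fuse oligomeric Ash to HHARI with its catalytic cysteine changed to alanine, and fuse each E2 to tetrameric Azami-Green. Coexpress them and look for foci. Keep the E2's own catalytic cysteine, since ubiquitin loading can stabilize binding, and remove any transmembrane anchor. Mitochondrial depolarization is Parkin's trigger and is unnecessary here.

Image each E2 without the ligase too, because some form puncta by themselves. Compare the fraction of green intensity in foci per cell, using UBE2L3 as a positive control and both UBE2L3 F63R and Azami-Green alone as negatives.

Report hits as binding partners under overexpression. HHARI binds E2 while autoinhibited, so foci do not show activation. Test function separately with activated ligase and E2 whose loading you have verified.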